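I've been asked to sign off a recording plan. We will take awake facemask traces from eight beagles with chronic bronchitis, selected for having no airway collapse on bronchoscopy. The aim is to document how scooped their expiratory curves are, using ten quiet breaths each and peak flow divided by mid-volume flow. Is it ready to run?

This judges breathing on a volume axis, which gives hardly any room to slow, prolonged phases. That becomes a trap when such a phase is the abnormality being sought. Dogs with severe bronchial collapse can exhale in a burst and then a long dribble, with no scoop, and I would need flow-time and volume-time plots to measure it.

These beagles, though, have had collapse excluded, and nobody is using the loop to look for it. Bronchitis can cause scooping, and scooping is what we want to describe. It means that flow sags through the middle of the exhaled volume, exactly where the loop has plenty of room.

I'll approve the plan. We'll calibrate the flowmeter, plot the ten loops, divide each peak by the flow at half the exhaled volume, and report each dog's median.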